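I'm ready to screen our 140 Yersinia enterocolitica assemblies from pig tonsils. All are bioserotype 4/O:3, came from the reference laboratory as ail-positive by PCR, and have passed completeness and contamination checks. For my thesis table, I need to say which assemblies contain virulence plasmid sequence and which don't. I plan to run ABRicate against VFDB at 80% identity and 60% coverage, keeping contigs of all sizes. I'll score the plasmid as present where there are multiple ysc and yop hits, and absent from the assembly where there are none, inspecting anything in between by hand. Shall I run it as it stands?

A database screen works when the reference genes are close enough to those in the samples. The Yersinia enterocolitica entries in VFDB draw heavily on biotype 1B, whereas these isolates are 4/O:3. However, the plasmid ysc and yop genes are highly conserved among pathogenic Yersinia, so they should comfortably exceed 80% nucleotide identity.

False positives could in principle come from chromosomal type III secretion or flagellar genes. These are too divergent from the plasmid system to be expected to produce multiple ysc and yop hits at that threshold. The chromosomal ail gene supports the pathogenic identity of the isolates but says nothing about plasmid retention, and the scoring rule correctly leaves it out.

False negatives could arise from fragmentation, since the plasmid contains repeated elements that can break an assembly. Keeping small contigs, accepting 60% coverage and searching for many genes makes it unlikely that an assembled plasmid would lose every hit. Partial cases will receive manual inspection anyway. Trace carryover between samples could escape general contamination checks, but would most often give sparse hits that fall into that same category.

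Finally, the virulence plasmid is readily lost during culture, particularly at 37 °C, and chromosomal completeness checks would not reveal its loss. That would matter for an estimate of plasmid carriage in the pigs. The table, however, asks which assemblies contain plasmid sequence, and the negative category is explicitly defined as absent from the assembly. Some ail-positive assemblies with no plasmid hits would therefore be plausible and correctly described.

The method is very likely to answer the stated question reliably, so the screen can be run unchanged on all 140 assemblies.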